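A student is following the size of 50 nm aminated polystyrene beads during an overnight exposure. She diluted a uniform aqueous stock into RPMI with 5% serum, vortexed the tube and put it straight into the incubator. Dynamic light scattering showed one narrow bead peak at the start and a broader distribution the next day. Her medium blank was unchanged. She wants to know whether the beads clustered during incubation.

Small-particle scattering scales with volume squared, so intensity is roughly proportional to number × diameter⁶. Doubling the diameter therefore gives about 64 times the signal, and even rare clusters broaden the distribution.

Clusters seen at the end equal those left by preparation plus the net gain afterwards. Sonicating aminated beads in serum-containing medium can inflate the first term, which would call for an unsonicated comparison. Her beads were only vortexed and started well dispersed, so that term is small. With the blank unchanged, the ordinary reading holds: some beads clustered during incubation.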